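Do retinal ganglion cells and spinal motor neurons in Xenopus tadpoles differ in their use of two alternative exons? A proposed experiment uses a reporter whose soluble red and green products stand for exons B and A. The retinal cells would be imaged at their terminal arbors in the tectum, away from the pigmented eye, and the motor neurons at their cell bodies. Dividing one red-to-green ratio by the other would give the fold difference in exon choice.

Write each measured ratio as R = s × k × c. Here s is the splicing ratio, k is the relative detection efficiency of the colors, and c is the effect of measuring in a particular compartment. At fixed settings, dividing retinal R by motor R cancels k. What remains is the desired fold difference multiplied by c(terminal)/c(cell body).

That extra factor need not equal one. Larval fly motor neurons carrying reporters for mutually exclusive cacophony exons show a larger lead for the dominant exon in their terminals. Whether local translation of transported transcripts, background light around cell bodies or something else is responsible, the factor enters the quotient in the same way.

To learn whether tadpoles show such a shift, image both sites within each neuron type in a few animals, using matched, unsaturated settings. Treat the sites as interchangeable only if terminal R divided by cell body R is acceptably close to one. Measuring a single compartment removes the mismatch from the design, so compare tectal terminals with motor terminals.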